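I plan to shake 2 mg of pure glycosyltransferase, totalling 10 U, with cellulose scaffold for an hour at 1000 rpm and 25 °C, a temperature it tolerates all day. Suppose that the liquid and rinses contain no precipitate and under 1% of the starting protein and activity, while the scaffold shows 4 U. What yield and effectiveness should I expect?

Heat damage is the usual worry, but your enzyme tolerates that temperature for much longer than you need.

More relevant is that a disappearance is being read as a transfer, which overcounts if there are other losses, as when manganese leaves a hydroponic solution without reaching the crop. A shaken carrier can inactivate unbound enzyme even when a carrier-free control is stable, so that dead, dissolved enzyme is counted as attached.

For that to happen, there must be enzyme left in the liquid. Yours would hold essentially no protein, active or otherwise, and no precipitate either, so the enzyme is on the scaffold. Use the normal activity calculation, and expect a yield of at least 99% and an effectiveness of about 4 U out of 10 U, or 40%.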